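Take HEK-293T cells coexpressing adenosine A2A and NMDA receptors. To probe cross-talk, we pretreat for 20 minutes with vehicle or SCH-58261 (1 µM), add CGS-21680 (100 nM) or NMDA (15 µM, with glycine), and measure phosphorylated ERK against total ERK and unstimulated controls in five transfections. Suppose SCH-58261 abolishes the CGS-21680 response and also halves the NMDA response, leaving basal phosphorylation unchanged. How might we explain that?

Loss of the CGS-21680 response is what you would expect from A2A blockade, so the informative result is the halved NMDA response. I would first consider whether SCH-58261 inhibits the NMDA channel or the ERK pathway directly. That would require about 50% inhibition at 1 µM from a compound with nanomolar A2A affinity and no established action of that kind. Unchanged basal phosphorylation also argues against general ERK suppression. It is unlikely, and cells expressing NMDA receptors without transfected A2A would provide a simple check.

A more credible alternative is that NMDA stimulation releases adenosine, or ATP that is converted to it, which then activates A2A. An unchanged baseline argues against substantial resting adenosine tone but cannot exclude evoked release. This would change the mechanism while still being real cross-talk.

I would interpret the result as cross-antagonism, in which blocking A2A reduces NMDA receptor signalling to ERK. A reasonable working explanation is an A2A–NMDA receptor complex in which antagonist-bound A2A allosterically dampens its partner, although ERK data alone cannot establish physical association. Repeat the experiment with adenosine deaminase: persistent inhibition by SCH-58261 would favour coupling within a complex, whereas a reduced NMDA response with no further inhibition would point to released adenosine.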